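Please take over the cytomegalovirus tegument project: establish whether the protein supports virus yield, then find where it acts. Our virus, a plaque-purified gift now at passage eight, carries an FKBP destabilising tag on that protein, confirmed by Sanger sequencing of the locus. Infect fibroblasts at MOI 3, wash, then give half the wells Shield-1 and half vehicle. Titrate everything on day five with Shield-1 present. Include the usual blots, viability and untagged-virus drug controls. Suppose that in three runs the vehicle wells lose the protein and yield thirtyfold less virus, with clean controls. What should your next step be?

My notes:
Eight passages of a gifted virus leave room for changes that Sanger sequencing of one locus would miss. Cytomegalovirus adapts readily to fibroblasts, commonly losing RL13 and UL128 locus function. But both arms receive the same stock, so any such mutation is present on each side of the comparison. To produce a thirtyfold difference, it would have to respond to Shield-1 itself. With the untagged virus unaffected and the tagged protein visibly disappearing, I see no reason to hold things up for genome sequencing or a rebuilt virus.

Could part of the stock have escaped control by the tag? Those viruses would grow without ligand and narrow the gap. Vehicle yield is only about three percent of the stabilised yield, so escapees cannot be contributing much. Leftover inoculum and incomplete degradation push in the same direction, making thirtyfold, if anything, an underestimate.

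The titration could mislead if progeny from vehicle wells lacked ligand while forming plaques, but every sample is assayed with Shield-1. Ordinary titration scatter of twofold or threefold is also far below an effect this large, repeated three times. Particles that assembled without the protein might be less infectious, and that would be a real function worth locating.

Timing limits what I can say about mechanism. At MOI 3, about 95 percent of cells are infected at the outset, so day five mostly reflects production from that first round, with little contribution from spread. Treatment begins after washing, so both arms start with equal input. Anything from early gene expression to release remains open.

I would accept with high confidence that the protein supports yield and move on to finding the affected stage. My next experiment is a single-cycle time course with and without Shield-1, following immediate-early, early and late proteins, viral DNA, and cell-associated versus released infectivity. The first point at which the arms diverge will tell me whether to pursue gene expression, genome replication, assembly or egress.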